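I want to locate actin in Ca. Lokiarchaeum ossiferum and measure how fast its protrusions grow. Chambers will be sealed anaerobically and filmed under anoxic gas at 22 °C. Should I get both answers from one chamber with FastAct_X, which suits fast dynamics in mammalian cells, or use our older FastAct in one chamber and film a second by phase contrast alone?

Most people would worry first about oxygen, but your sealing and gas supply cover that. I am more interested in your choosing a probe by its record on a different form of the protein. Binding relies on a small patch, which may not be the same in every form. One antibody against the enzyme PTEN, for instance, largely misses an oxidised form, probably because its site is hidden. With FastAct_X as your antibody and archaeal actin as the altered form, you would underestimate actin and have few visible tips to track.

Take the second option. FastAct_X, like SiR-actin, barely stains Lokiarchaeum, probably owing to low affinity, whereas original FastAct labels bodies and moving protrusions. Give it at least three hours at 1:1,000. It also seems, on sparse evidence, to halve growth speed, so calculate rates from kymographs of the unstained chamber.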